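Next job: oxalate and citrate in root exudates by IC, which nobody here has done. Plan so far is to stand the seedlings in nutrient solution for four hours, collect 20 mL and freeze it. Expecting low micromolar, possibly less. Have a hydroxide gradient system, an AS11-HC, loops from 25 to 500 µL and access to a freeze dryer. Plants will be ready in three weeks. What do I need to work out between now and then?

Settle the collection solution first, because nutrient nitrate, sulfate and phosphate will swamp micromolar acids, and freeze drying concentrates them too. I'd rinse the roots and collect in aerated 0.2 mM CaCl2.

1. In week one, establish the separation. For a 4 mm column, start at 1.5 mL/min and 30 °C, holding 1 mM hydroxide for 8 minutes and ramping to 60 mM by about 38 minutes. Check oxalate against sulfate and citrate against phosphate. Calibrate from 0.1 to 20 µM with the 100 µL loop, moving to 500 µL if needed.
2. In week two, test 1 µM spikes in collection solution through filtering, freezing and thawing, aiming for 80 to 120% recovery. Include blanks, since filters can leach organic acids. Freeze dry 20 mL down to 2 mL reconstituted only if direct injection falls short. Calcium oxalate may then precipitate, so redissolve in dilute HCl and recheck recovery.
3. In week three, pilot spare seedlings at one, two and four hours. Microbes consume citrate quickly, so use the shortest time that gives clear peaks. More roots in less liquid is the easiest way to gain signal.

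On the day, filter at 0.2 µm and freeze aliquots immediately. Include plant-free controls and at least five replicates, collect at a consistent time, and weigh the roots to report rates per gram.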